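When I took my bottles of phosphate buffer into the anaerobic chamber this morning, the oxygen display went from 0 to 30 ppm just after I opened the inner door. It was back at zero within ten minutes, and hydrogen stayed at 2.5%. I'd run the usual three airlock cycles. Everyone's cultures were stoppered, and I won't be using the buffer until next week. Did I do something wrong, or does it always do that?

You did nothing wrong, and a brief blip like that is normal. Three airlock cycles dilute the air enormously but always leave a trace, and a little more comes in trapped under caps and in plastic. The return to zero within ten minutes, with hydrogen steady at 2.5%, shows that the catalyst is doing its job. The stoppered cultures will be fine.

The airlock does little to remove oxygen dissolved in the buffer, so it is worth using the week you have:

- If the buffer was already degassed and sealed, just leave it closed.
- If it wasn't, loosen the caps and stir it for a day or two if you can, because large, still volumes lose oxygen slowly. You may see another small blip when you open them. Next time, sparging with nitrogen for 30 to 60 minutes per litre beforehand will speed things up.

Bring in any tubes and tips a couple of days early too, since plastic releases oxygen slowly.

You would only need to tell whoever looks after the chamber if oxygen stayed up for more than about half an hour, rose without anything being opened, or hydrogen fell below about 2%.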